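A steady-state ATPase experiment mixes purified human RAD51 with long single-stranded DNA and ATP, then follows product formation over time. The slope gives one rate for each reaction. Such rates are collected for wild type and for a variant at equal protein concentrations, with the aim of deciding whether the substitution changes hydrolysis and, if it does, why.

Each slope reflects both the protein and how fully DNA activates it. Let r be nucleotides per protomer and [E] the protomer concentration. At saturating ATP, write v = [E] × k × f(r), where k is peak turnover and f is the fraction of that peak reached. At equal [E], it follows that:

v(variant)/v(wild type) = [k(variant)/k(wild type)] × [f(variant)/f(wild type)].

The measured ratio equals the ratio of peak turnovers only when the two fractions match. Abundant DNA would guarantee this if both curves plateaued. However, wild-type f rises and then falls, and a variant's need not follow. A depressed wild-type fraction can thus cancel an almost twofold deficit. Shorter filaments might explain the fall, since active sites lie between subunits, but the cause is unknown.

The procedure follows from needing both fractions near one.

1. A protomer covers three nucleotides, so begin with DNA, in nucleotides, at 3 × [E].

2. Each protein has its own f, so measure r = 0, 1, 2, 3, 4, 6, 10 and 30 at constant protein and 1 mM ATP.

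3. Weaker binding should demand more DNA. A right-shifted peak therefore calls for concentration checks, an independent binding test and reporting of full curves. An unshifted, lower peak that added DNA cannot restore argues against weak binding.

4. Fold stimulation divides by the DNA-free rate, which a substitution may raise. Examine the lowest ratios and give absolute rates too.

5. Saturation removes information about Km. At the common optimum, vary ATP from 5 μM to 1 mM in triplicate and fit v = kcat[E][ATP]/(Km + [ATP]).

Evidence for masking is narrow, and f may differ with buffer, DNA length or recombinase, so remeasure it whenever these change. Nothing in these equations predicts strand exchange, which must be tested separately.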